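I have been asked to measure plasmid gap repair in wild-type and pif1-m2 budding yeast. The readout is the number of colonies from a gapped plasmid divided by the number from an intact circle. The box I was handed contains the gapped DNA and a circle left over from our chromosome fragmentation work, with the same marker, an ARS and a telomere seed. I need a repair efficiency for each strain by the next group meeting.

A quick ratio could make the mutant look better at repair than it is, or be undefined. A circle with a telomere seed can fail to transform pif1-m2 despite needing no repair, so my denominator might not reflect competence. That evidence comes from one vector, so I will pilot ours beside a seed-free CEN/ARS plasmid with the same marker. For both strains, I will divide gapped-plasmid colonies by seed-free colonies, using equal DNA amounts and correcting for the fractions plated. Wild type needs fresh measurements, since changing the control shifts its ratio too.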